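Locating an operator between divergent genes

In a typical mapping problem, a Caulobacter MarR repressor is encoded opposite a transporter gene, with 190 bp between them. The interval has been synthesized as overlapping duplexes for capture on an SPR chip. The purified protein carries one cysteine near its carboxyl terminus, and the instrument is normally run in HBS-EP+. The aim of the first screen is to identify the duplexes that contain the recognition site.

Add fresh 1 mM DTT to the running and dilution buffers before screening. HBS-EP+ alone permits oxidation, and even a solitary cysteine can then cause strong responses across all duplexes, probably by bridging dimers into more massive assemblies. The true site may emerge only after reduction. If binding is uniform, repeat with pre-reduced protein and DTT under otherwise identical conditions before resorting to dilution, salt or competitor, none of which reverses oxidation. Because this guidance derives from one family member, compare reduced and untreated samples of each new protein.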